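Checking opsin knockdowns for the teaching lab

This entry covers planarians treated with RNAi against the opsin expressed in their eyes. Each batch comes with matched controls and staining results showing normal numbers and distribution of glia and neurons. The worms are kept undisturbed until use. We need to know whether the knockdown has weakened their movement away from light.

Use the standard assay on rested worms. Twenty minutes of shaking under light helps when missing glia leave a defect that rest conceals, but these animals have their glia.

1. Start both groups mid-gradient with room light excluded, so that only the gradient guides them.
2. Record all positions every minute for five minutes, including nonarrivers, because dropping them would understate the impairment.
3. Compare the groups directly and against the midpoint, correcting for multiple tests, since poor light detection should show without any prior challenge.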